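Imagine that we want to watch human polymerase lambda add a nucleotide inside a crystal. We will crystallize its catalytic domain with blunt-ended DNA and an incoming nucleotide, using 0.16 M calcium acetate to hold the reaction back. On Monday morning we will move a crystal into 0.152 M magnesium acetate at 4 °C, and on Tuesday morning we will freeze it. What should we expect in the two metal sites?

Most of you will predict two magnesium ions. Yet site A can still hold more calcium than magnesium on Tuesday, even when site B is entirely magnesium and much of the DNA has been extended. Perhaps calcium leaves slowly, or perhaps the site exchanges freely and recaptures residual calcium. We don't know. And because the evidence comes from occupancy refinement in only one crystal form, you should not count on any particular ratio.

So we ask site A its own question. Refine it once as magnesium, once as sodium, and once as calcium and magnesium sharing the position with adjustable occupancies. Each time, examine the difference map, the B-factors and the distances to oxygen. Keep the restraints loose, or you will simply read back the distance you supplied.

Bonds around 2.1 Å with no surplus density mean that you keep magnesium. Bonds around 2.4 Å with no surplus send you to an anomalous map, to separate sodium from partly occupied calcium. When long bonds come with surplus density or an anomalous peak, put calcium in and refine how much is there.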